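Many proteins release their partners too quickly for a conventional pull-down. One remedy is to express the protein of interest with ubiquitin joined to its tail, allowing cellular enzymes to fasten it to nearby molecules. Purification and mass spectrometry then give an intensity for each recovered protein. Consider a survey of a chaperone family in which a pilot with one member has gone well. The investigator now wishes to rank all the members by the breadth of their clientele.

The ubiquitin that records an interaction can also act as a signal for destruction. Chains linked through its lysine 48 are recognized by the proteasome, and this probably explains why some ubiquitin-activated interaction traps (UBAITs) yield almost nothing. Sequence similarity is a poor guide to the risk. Wild-type ubiquitin serves HSP70 adequately but abolishes nearly all signal from its close paralog HSC70. A family ranking could thus put a chaperone with very many partners at the bottom.

The essential precaution is to give every bait K48R ubiquitin, whose arginine cannot anchor such chains. Reconstruct the pilot bait too, so that all members carry the same variant. Be especially wary of any protein that normally escorts clients toward degradation.

Two controls accompany the baits. One is ubiquitin alone. The other is a matched fusion without the two terminal glycines, termed ΔGG. A blot should show a ladder of conjugates for each active fusion and none for its ΔGG counterpart. Once it does, prepare roughly twelve denaturing isolations of each. Using half as many can shorten the list severalfold.

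For analysis, scale intensities to the bait recovered and fill gaps with values from the lowest 5% of intensities. Then compute, for each protein:

Enrichment = mean active intensity / mean ΔGG intensity.

Reassign sample labels at random 1,000 times to obtain p-values, and accept hits at a 5% false discovery rate. Remove those found with ubiquitin alone, check for established partners, and give priority to hits that return in separate experiments. Proteins lost when the bait's substrate-binding site is mutated are likely clients.

Support for this design comes from two baits in a single cell line, and the degradation itself has not been shown. Counts also shift with cell state. A surprising ranking should therefore be checked by proximity biotinylation, which involves no ubiquitin fusion.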